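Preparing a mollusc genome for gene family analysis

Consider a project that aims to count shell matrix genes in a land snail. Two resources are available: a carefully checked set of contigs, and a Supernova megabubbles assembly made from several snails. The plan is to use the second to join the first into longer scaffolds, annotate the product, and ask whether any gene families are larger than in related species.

A gene family can look expanded because the assembly contains false copies. In one weevil species, SSPACE-LongRead with a pooled megabubbles guide turns clean contigs into scaffolds in which most BUSCO genes, normally present once, are duplicated. The size of the effect in snails may differ, so the reference must be tested directly.

The preferred route is to sequence one snail, export in pseudohap2 style, and adopt one pseudo-haplotype as the assembly. This can still contain spare allelic copies, called haplotigs. Their signs are duplicated BUSCOs, stretches at half the usual read depth, and a total length above the k-mer estimate for that animal. When these indicate haplotigs, apply Purge Haplotigs and reassess.

If scaffolding follows, compare length and BUSCO duplication in both inputs and the product, excluding scaffolds below 250 bp. Accept a product with low duplication and the expected length. Otherwise, map reads to an assembly holding each doubtful gene once. Twice the single-copy depth supports retaining a duplicate. Equal depth marks it as false, in which case count the families on the checked pseudo-haplotype.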